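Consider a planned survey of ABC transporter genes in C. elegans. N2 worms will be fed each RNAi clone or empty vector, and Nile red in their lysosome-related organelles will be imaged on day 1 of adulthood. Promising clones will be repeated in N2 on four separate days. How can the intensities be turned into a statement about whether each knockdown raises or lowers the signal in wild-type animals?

A hasty comparison of raw intensities would mistake a brighter lamp or a stronger batch of dye for a gene's effect. The right calculation follows from what goes into a reading.

1. Write the measured intensity as I = B + k × S × F. Here B is background, k reflects that day's staining and optics, S is the strain's baseline signal, and F is the fold change caused by the clone in that strain. For empty vector, F = 1.

2. Subtract background and divide by the same day's vector value. Both k and S cancel, leaving F = (I for the clone − B) / (I for vector − B).

3. Take L = log2(F). Doubling now gives +1 and halving gives −1, so the sign shows the direction.

4. Ask which strain F describes. Division removes the baseline, but it cannot remove a strain's particular response to knockdown. That matters when hits from the RNAi-enhanced strain eri-1(mg366) are used to describe wild type. With this readout, many such hits weaken in N2 and some change sign, so they need a wild-type retest and a side-by-side check of any reversals. In this survey, both screening and repeats use N2. F is already the wild-type quantity, and no comparison between strains is needed.

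5. Calculate L separately for each of the four days, then find its mean and confidence interval. Use days as the replicates, because worms on one plate share their conditions.

6. Confirm that pgp-2 RNAi gives a negative L, and inspect the animals for arrest or gut damage, either of which could alter staining indirectly.

For clones with consistent effects in healthy animals, read the sign directly. Report a negative L as a candidate positive regulator of the signal, and a positive L as a candidate negative regulator.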